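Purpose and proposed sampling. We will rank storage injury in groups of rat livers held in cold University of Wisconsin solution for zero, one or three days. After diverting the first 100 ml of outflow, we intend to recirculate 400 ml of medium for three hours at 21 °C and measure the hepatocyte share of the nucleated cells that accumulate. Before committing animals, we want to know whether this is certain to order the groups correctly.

Rationale. The customary sample, the first flush, makes severe injury look milder than moderate injury, with a hepatocyte share about eightfold lower at three days than at one. The proposed procedure is known to order these groups correctly, at roughly zero, a sixth and a half. It does not guarantee each liver's position, as one-day livers scatter widely.

Procedure. The result belongs to the procedure as a whole, so we will keep every part. Oxygenated, supplemented Williams Medium E will enter by the portal vein, with pressure reaching 5 mmHg over 30 minutes and flow never exceeding 25 ml/min. Presumed hepatocytes will be whole, nucleated, ASGR1-positive cells without leukocyte or endothelial markers. Absolute counts will accompany shares, which partly reflect reduced release of other cells.

Local verification and decision. For the first few livers in each stored group, we will measure share, count and aspartate aminotransferase in both the diverted and recirculated fluid. Once the recirculated fraction shows the expected order on our equipment, we will complete the study with its group-level share as the primary endpoint.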